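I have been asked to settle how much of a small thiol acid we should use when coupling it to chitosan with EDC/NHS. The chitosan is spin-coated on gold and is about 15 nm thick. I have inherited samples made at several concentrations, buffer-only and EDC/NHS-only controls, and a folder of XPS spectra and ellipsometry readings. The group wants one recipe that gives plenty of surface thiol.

I should find out which films survived before I rank any by sulfur. The chitosan is only adsorbed, and excess thiol seems able to push it off by binding the gold. My most sulfur-rich sample could therefore have the least coating.

First I will plot dry thickness and Au 4f against concentration. Anything thinner than the buffer-only control is out, particularly if gold is climbing too. Being thinner than just the EDC/NHS control could merely mean fewer EDC adducts.

Next I will fit S 2p and drop samples with gold thiolate near 162 eV. A missing thiolate peak cannot rescue a thinned film, since thinning shows up at lower concentrations.

For the survivors, I will multiply total sulfur by the area fraction near 164 eV and take the lowest concentration where that levels off. Then I will soak that coating under working conditions and remeasure film and thiol.

Displacement is an inference from limited evidence, so I want a sample given thiol without EDC/NHS, held at pH 6.5, to see whether thiol alone strips our films.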